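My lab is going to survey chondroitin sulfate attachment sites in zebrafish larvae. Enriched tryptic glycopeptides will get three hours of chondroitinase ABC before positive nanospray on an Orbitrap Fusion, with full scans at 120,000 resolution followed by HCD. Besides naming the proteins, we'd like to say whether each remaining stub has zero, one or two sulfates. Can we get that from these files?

Those full scans are what makes it possible, since they weigh each trimmed glycopeptide before HCD knocks off much of its sulfate. Such stubs suffer only limited loss in a Fusion nanospray source. Scoring the fragments would make your larvae look undersulfated.

Your digestion should leave hexasaccharides. Search serine additions of 993.2809, 1073.2377 and 1153.1945 Da for zero, one and two sulfates, allowing each as a neutral loss. Confirm the peptide with at least three b/y ions, alongside m/z 362.11, m/z 214.09 and linker or bare-peptide ions. Choose the sulfate number from the precursor, within 10 ppm. If xylose adds 212.0086 Da to the bare peptide, one apparent sulfate is phosphate.

Your spray conditions still need checking, so call these numbers minimums at first. Plot the three forms together against retention time. Where lighter forms are weak or elute apart, accept the assignments. Where a strong one tracks a heavier form, reinject with milder source settings. Keep the assignments if its fraction stays put, and use the milder settings for the survey if it falls.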